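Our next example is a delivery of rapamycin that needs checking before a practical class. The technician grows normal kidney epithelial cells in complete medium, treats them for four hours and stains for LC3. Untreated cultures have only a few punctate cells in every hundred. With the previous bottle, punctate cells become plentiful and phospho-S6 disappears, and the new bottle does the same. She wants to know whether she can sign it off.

Now, when would requiring more puncta mislead us? It can happen in cells with high basal flux, where active drug may hasten autophagosome removal enough to lower LC3. There we would need to establish the direction and show that chloroquine stops the fall. But look at her untreated cultures. Hardly any cells are punctate, so there is no large standing pool to clear, and the previous bottle already shows a rise. The ordinary reading holds. She compares the increase with her usual limits, notes the loss of phospho-S6, and signs off the bottle.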